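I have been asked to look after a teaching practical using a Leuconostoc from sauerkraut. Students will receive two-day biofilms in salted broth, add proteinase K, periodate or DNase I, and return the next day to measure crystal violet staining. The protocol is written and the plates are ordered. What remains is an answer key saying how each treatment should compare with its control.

I cannot mark darker wells as mistakes. Protease and periodate can increase staining, possibly because cells loosen, remain attached and bind more dye. DNase may be the reagent that lowers it, even in salty spent broth, since DNA can be the scaffold at this age. Evidence is limited and strains differ, so I will pilot ours. The key will have students subtract cell-free blanks, divide treated readings by fully matched buffer controls, and accept either direction. Any claim of extra growth will need attached cell counts.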